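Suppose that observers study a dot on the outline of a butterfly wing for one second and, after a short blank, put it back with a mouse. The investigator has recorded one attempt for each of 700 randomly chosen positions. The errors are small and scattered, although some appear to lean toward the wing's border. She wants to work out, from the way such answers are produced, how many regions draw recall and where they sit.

A position x leaves a noisy trace m with likelihood p(m|x). Assume that observers share a prior π and sample their answer y from the posterior:

p(y|m) = p(m|y)π(y)/p(m), where p(m) = ∫p(m|x)π(x)dx.

One reproduction therefore has the transition density

T(y|x) = ∫p(y|m)p(m|x)dm.

A single step barely alters uniform inputs. Fitting K prototypes to that weak signal imposes K, which may be too small wherever the points are placed, corners included.

Now let the inputs follow π:

∫T(y|x)π(x)dx = ∫p(y|m)p(m)dm = π(y).

The prior is thus stationary, and provided that noise lets chains reach every region, repetition converges to it without any assumed count.

Accordingly, feed each answer to a new observer, in about 500 uniformly seeded chains of roughly 20 steps, and verify that the distribution has settled. Estimate π by averaging Gaussians centered on the endpoints, with width 0.025 of the image. Graded concentrations near borders and vertices are likely.

Smoothing merges peaks and brief viewing simplifies maps, so the count is conditional on both. Since unbiased chains also linger where noise is low, confirm attraction by testing whether nearby errors share a direction.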